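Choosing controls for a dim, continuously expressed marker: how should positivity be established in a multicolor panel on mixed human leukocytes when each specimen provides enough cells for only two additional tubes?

Use one tube for an FMO and the other for a specificity control, both with the full backbone panel and the same Fc block. The FMO captures autofluorescence and spillover spread, but misses nonspecific binding by the omitted antibody. For the second tube, I'd preincubate with a 20- to 50-fold excess of the unlabeled clone, then stain normally. Signal that competes away supports specific binding, provided Fc receptors are well blocked, since the unlabeled clone competes for those too. A matched isotype is a weaker fallback, while for an inducible marker, fully stained unstimulated cells are usually more useful.

Set thresholds separately for each subset, because lymphocytes, monocytes and granulocytes have different backgrounds. Fix the rule beforehand, such as the FMO's 99.5th percentile, and aim for several thousand events per subset. A known negative population within the stained tube is a free extra check if its autofluorescence and Fc receptor levels are similar.

With continuous expression, make median fluorescence minus the matching FMO your main readout. Report percent above threshold as secondary, since a small shift of the whole population can look like a positive minority.

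Save specimen cells by using beads for compensation and donor cells for titration. One Fc blocker may not be enough on CD64-rich cells such as monocytes, so check during titration whether combining human IgG with a commercial blocker lowers their signal further. Put the marker on a bright dye such as PE or BV421 in a channel with little spread, validate it once on knockout or known negative cells, and include a frozen reference aliquot in each run to track drift.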